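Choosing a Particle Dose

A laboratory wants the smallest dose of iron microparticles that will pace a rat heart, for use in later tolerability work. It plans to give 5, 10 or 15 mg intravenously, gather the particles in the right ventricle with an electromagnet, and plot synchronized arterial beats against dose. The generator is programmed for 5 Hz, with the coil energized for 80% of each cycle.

The timing must be corrected before the dose curve can mean anything. This program leaves only 40 ms without a field, which retains particles but nearly eliminates capture. Every dose could therefore look inadequate. Particles apparently need a long release to loosen from the wall before the next pulse drives them into it.

Collect each dose at about 0.2 T and 42 T/m, holding the field steady during injection and for 30–60 seconds afterward. Then reverse the programmed proportions: give square pulses at double the collection current for 40 ms, separated by 160 ms at a measured zero. Use a low-coercivity core, and add no background current to conserve the smaller doses.

Establish capture at 15 mg of roughly 8 µm particles, then work downward with identical timing. Count from the first pulse, because even a successful run usually fades within about twenty seconds, probably through washout. This timing is not a proven optimum, so report the minimum dose as specific to the waveform used.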